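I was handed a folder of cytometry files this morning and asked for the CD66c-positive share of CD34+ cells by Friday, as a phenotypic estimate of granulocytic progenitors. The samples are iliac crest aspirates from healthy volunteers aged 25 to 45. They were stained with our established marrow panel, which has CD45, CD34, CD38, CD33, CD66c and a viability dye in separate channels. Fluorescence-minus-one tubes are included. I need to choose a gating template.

These are adult marrow cells, and tissue source is what governs how I read CD66c. I would worry if they came from second-trimester fetal liver, where CD66c and CD33 extend across much of the CD34+ compartment. There I could neither assume a small positive gate nor exclude it without first mapping it against stem cell markers.

My samples are postnatal, however, and the panel was established on this very tissue. The familiar expectation of a small CD66c-positive granulocytic fraction applies, and I have no reason to request a new pilot or a larger stem cell panel.

I will use our standard template. That means gating live singlets, selecting CD34+ cells with dim CD45 and low to intermediate side scatter, and setting the CD66c boundary from its control tube. For each volunteer, I will divide CD66c+CD34+ events by all CD34+ events. Because the positive gate should be the small one, I will list its event count beside the percentage. The table can go out on Friday as the phenotypic estimate requested.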